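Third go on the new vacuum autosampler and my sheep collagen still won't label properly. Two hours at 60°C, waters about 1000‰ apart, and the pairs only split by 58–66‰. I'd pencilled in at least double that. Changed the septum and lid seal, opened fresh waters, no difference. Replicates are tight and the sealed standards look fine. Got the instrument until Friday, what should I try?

Your collagen is probably labelling properly. Your split means about 6% exchange, and roughly 5–10% is reasonable for two hours at 60°C in an online vacuum system. The familiar 17–25% comes mostly from offline methods, where re-adsorbed moisture may inflate it.

Not every lab gets such low fractions, so check yours tomorrow. Run both waters with tight and loose capsules in triplicate, plus loosely wrapped keratin standards and caffeine, since sealed standards only clear the reactor and mass spectrometer. If packing makes no difference, the corrected keratins match their accepted values and caffeine shows no split, run your samples, correcting each with its own measured fraction.

If those checks fail, or the split falls towards zero, I'd check these in order:

1. The capsules may be too tight. Crimped silver can keep vapour out, so fold it loosely around thin, teased-out collagen, checking that the capsules still drop.

2. The chamber may be short of vapour. Confirm that the pump is isolated and the helium off before injecting, and that the syringe delivers. Saturation at 60°C takes about 130 µL per litre of chamber and gives 200 mbar. If your gauge can read that, a small rise suggests too little water, while one that fades suggests an open valve or a cold spot. Insulate the lid and fittings.

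3. The label may be washing out. Room moisture can undo much of it within minutes, so go straight from drying to helium without opening the lid. Check the helium trap and that the isolated chamber holds vacuum.

4. Exchange may be unfinished, especially in dense or hard-dried collagen. Try four hours, then overnight, before changing the temperature.

If loose capsules split more than tight ones, it's packing. If even keratin barely splits, look at vapour supply, then incoming moisture. If caffeine splits, dry for longer.

For a fallback, put open capsules of collagen and standards in sealed jars over each water at room temperature today. Give them ideally four days, then, if needed, load quickly, dry and run each set separately. A larger split there could simply reflect the different method.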